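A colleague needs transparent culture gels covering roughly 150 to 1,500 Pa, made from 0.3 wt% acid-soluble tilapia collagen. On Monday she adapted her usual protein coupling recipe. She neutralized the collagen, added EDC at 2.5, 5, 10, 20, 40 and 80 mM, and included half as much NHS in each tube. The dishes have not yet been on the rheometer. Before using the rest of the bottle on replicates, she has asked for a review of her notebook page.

The series should be redesigned before it is repeated. The most important change is to lower the NHS:EDC molar ratio from 0.5 to 0.1. At 0.5, stiffness loses its linear response to dose, making targets hard to hit. At 0.1, it climbs steadily to about 100 mM EDC and then levels off without declining. Keep some NHS, since gels without it are two to three times softer.

She should also drop the neutralization, which encourages cloudy fibrils, and move her doses upward. Even 10 mM EDC is too little for a stable gel at the recommended ratio, so half her series would be wasted.

The next batch should be made as follows.

1. Keep the collagen in dilute HCl at pH 3, allowing for 0.3 wt% in the gel.
2. Prepare EDC and NHS in water with NaCl to give final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM. Use the same salt level throughout.
3. Chill both solutions on ice, combine them and shake about 20 times.
4. Spin for one minute at 1,000 rpm and 4 °C, and return the tube to ice.
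5. Promptly pour 2 mL into each 35 mm dish and leave overnight at 25 °C.
6. Wash in PBS six times, for 40 minutes each.
7. After 24 hours, measure the storage modulus by parallel-plate rheometry at 37 °C.

She can expect roughly 150, 800 and 1,500 Pa. Intermediate recipes should be interpolated between neighboring points, because the curve is shallower above 50 mM. A good gel is clear, about 1.5 mm thick, and has a storage modulus above its loss modulus throughout a frequency sweep. Thinning or erratic readings suggest insufficient crosslinker.

These expectations rest on one laboratory's skin collagen, so her own calibration should decide the final doses, and she should repeat it whenever the lot, salt or pH changes.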